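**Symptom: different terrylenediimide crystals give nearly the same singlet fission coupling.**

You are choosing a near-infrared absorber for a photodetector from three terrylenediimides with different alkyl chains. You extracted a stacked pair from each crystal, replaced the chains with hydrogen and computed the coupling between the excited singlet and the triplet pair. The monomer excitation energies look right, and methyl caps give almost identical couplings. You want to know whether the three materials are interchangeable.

Such data arise when similar packings are stripped of the atoms that distinguish them. Imide substituents barely affect monomer excitation energies, but a chain lying over the neighbour's π core can raise or lower the coupling. Hydrogen and methyl may both be too short to make that contact, so their agreement does not establish convergence.

Restore the chains and look for atoms close to the partner's core. Wherever you find them, keep the chain through those atoms, retaining at least an ethyl group in its crystal orientation. Leave the slips and spacing unchanged. At one affordable level, compute each such dimer's coupling with both this cap and the full chain, and lengthen the cap if they disagree. Prefer one material only if its advantage clearly exceeds the remaining discrepancy.

In perylenediimides, these contacts can change the coupling up to about twofold, particularly with a long-axis slip near 3 Å and little short-axis slip. That estimate rests on limited calculations, so let the full-chain check establish the size for terrylenediimides.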